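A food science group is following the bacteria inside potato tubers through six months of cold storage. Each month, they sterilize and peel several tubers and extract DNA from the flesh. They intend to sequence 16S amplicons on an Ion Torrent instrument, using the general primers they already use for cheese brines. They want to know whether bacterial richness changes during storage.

Question 1: What would a quick richness estimate get wrong?

It would probably miss many taxa and could mistake sampling noise for a storage effect. General primers amplify potato plastid and mitochondrial rRNA genes, leaving few bacterial reads. This happens during PCR, whichever sequencer follows.

Question 2: What should the group try first, and how should they judge it?

They should run a V5–V7 pilot with 799F/1193R to disfavor plastids, removing the longer mitochondrial amplicon by size. They then classify the sequences and divide bacterial reads by total reads. This check is essential because the approach gives nearly pure bacterial libraries in some hands and tissues, and almost entirely host libraries in others. If little potato remains, they keep the protocol.

Question 3: What if potato still dominates?

They should include blocking oligos in the first PCR, matched to their cultivar and made unextendable by a 3′ C3 spacer. A mitochondrial blocker may suffice if only mitochondria persist. If both organelles persist, both need blocking, which can lift a tiny bacterial share roughly twentyfold. Paired blocked and unblocked libraries will show their actual gain and any missing taxa.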